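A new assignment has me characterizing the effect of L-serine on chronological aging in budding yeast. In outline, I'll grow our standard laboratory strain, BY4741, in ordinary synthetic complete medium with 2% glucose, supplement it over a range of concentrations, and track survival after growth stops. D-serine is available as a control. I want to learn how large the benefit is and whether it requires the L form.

These survival curves come from cells sitting in spent medium and gradually losing the ability to regrow. Each culture yields a mean lifespan, and any benefit I report is a difference between two such means. My answer thus depends as much on the reference as on the treatment.

D-serine is tempting as the sole reference, but its behavior changes with dose. It leaves lifespan alone at 5 mM and lengthens it, by an unknown route, between 10 and 30 mM. Over that upper range I'd be subtracting a real gain and undervaluing L-serine.

What I need most, then, is a set of cultures with nothing added. Beside them I'll run each isomer at 5, 10, 20 and 30 mM, supplied at inoculation, with three cultures per condition.

My table will have columns for total benefit (L minus untreated), the control's activity (D minus untreated) and stereospecific advantage (L minus D), all with confidence intervals. I'll take the size of the benefit from the first column and use the 5 mM row to establish an effect that requires the L form.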